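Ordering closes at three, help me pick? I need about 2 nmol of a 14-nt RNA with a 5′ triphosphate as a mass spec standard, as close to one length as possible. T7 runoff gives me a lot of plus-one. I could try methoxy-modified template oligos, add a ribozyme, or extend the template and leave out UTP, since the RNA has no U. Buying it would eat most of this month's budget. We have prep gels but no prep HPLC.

Order the methoxy template, with 2′-O-methyl groups on the last two nucleotides at the 5′ end of the template strand, and gel-purify the RNA. It's a cheap change that usually cuts plus-one sharply, and a prep gel can resolve the remaining 15-mer. Get the template PAGE-purified, and add the promoter top strand if you don't have one.

Leaving out UTP is tempting, but trace UTP and misincorporation allow extension past the stall, and stalled complexes can turn over poorly. A 3′ ribozyme gives a precise end but leaves a 2′,3′-cyclic phosphate, adding 62 Da unless you remove it with T4 PNK. I'd keep that as the fallback.

Start with 0.5 to 1 mL containing about 1 µM annealed template, 4 mM of each required NTP, 20 mM MgCl₂, 40 mM Tris at pH 8, 1 mM spermidine, 10 mM DTT and your usual T7, for two to four hours at 37 °C. Leave out UTP here too, since you don't need it and its absence limits self-templated extension. Don't add GMP, which would give you 5′ monophosphate. You need only about 10 µg, so this should leave room for losing half in purification, but check with a 20 µL pilot.

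Run it on a long 20% denaturing gel, spread across wide wells so overloading doesn't merge the bands. UV-shadow briefly and cut tightly, sacrificing the upper edge. Elute overnight at 4 °C, then precipitate twice from ammonium acetate with at least three volumes of ethanol to reduce sodium adducts. Keep heating brief and store frozen near neutral pH to protect the triphosphate. A peak 80 Da light usually means diphosphate, from hydrolysis or fragmentation in the source.

If you're short of ammonium acetate or inorganic pyrophosphatase, which helps the yield, put those on today's order too.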